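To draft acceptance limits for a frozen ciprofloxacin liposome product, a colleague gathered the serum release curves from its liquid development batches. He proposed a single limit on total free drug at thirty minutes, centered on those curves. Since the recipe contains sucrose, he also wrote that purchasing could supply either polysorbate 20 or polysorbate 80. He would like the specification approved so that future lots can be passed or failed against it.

The draft needs two changes before approval. First, remove the choice of polysorbate. Sucrose does not prevent polysorbate 80 from agglomerating these liposomes during freeze-thaw. Specify polysorbate 20, and require a freezing test for any replacement, including Brij 30, which is also known to be compatible. Lots should show no deposits or increasing turbidity on thawing or thirty minutes afterward.

Second, replace the single limit with two, both derived from thawed lots. A compatible surfactant mainly raises the drug already free at thawing. Meanwhile, freezing crystallizes the enclosed drug, so it leaves at approximately half the liquid product's rate. A large burst plus slow release can therefore match the liquid total at thirty minutes and pass, although the profile is quite different.

Set one limit on R0, the initial percentage of free drug. Set the other on 100 × (R30 − R0)/(100 − R0), where R30 is the percentage free at thirty minutes. The halving is only a guide from one formulation in vitro, so establish the actual limits with replicate lots, tested beside unfrozen and surfactant-free frozen controls.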